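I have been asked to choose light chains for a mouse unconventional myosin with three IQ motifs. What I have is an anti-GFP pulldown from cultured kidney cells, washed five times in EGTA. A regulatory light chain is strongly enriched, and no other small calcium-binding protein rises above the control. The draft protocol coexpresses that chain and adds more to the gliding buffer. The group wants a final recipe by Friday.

Five washes tell me which chain lets go most slowly. Calmodulin might hold two of these three sites, even in EGTA, and still wash away completely. I'll run 1 mM calcium and 1 mM EGTA pulldowns side by side. Whatever they show, I'll coexpress both chains and titrate each into EGTA gliding assays, alone and combined, taking calmodulin from 0 to 10 µM. If calmodulin restores speed and surplus regulatory chain reduces it, the draft must change: regulatory chain by coexpression only, with saturating calmodulin in calcium-free assay buffer.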